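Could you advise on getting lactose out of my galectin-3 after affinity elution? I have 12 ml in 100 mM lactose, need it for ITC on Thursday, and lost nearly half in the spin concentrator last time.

I'd dialyse it, starting today, and skip the concentrator if you can. Use 3.5 to 10 kDa tubing or a cassette at 4°C against your ITC buffer, such as PBS or 20 mM HEPES, 150 mM NaCl, pH 7.4.

- Do four changes of 2 litres, each for at least four hours with stirring, including one overnight. Two changes would leave a few micromolar lactose even at equilibrium, and bound sugar leaves more slowly.
- Keep the final dialysate for dissolving the ligand, rinsing the cell and running the blank titration.
- Measure A280 now. For lactose or LacNAc you'll want roughly 50 to 200 µM protein (1.3 to 5 mg/ml for full-length), while tight inhibitors need only 10 to 20 µM.
- If you must concentrate, do it before dialysis, while lactose is stabilising the protein. Use a fresh 10 kDa regenerated cellulose unit (3 kDa for the isolated CRD), mix between five-minute spins, and keep the flow-through. Alternatively, lay the dialysis bag on dry PEG 20,000 and watch it closely.

If time runs short, use PD-10 columns at 2.5 ml each, followed by one overnight dialysis to clear the carryover. On Thursday, spin the sample, remeasure A280, and run lactose or LacNAc first. Unexpectedly weak binding would suggest residual sugar.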